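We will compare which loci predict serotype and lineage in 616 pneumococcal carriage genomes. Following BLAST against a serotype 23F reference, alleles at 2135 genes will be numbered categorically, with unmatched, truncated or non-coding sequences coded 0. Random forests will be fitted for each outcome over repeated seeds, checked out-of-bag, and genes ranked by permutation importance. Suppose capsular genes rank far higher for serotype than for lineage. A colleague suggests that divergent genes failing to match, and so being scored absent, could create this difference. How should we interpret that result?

I'll follow a capsular gene from genome to ranking. If it resembles the 23F copy, it gets an allele number. If it is missing, disrupted or too divergent, it becomes 0. That merges distinct states, but capsule types differ precisely by carrying different or highly divergent biosynthetic genes. A failed match here therefore mostly records real biology, and both forests receive the same coding.

Could technical zeros do it instead? Assembly breaks would have to be common, concentrated in capsular genes and associated with serotype beyond lineage. Sporadic failures would mainly add noise, so I think that is unlikely.

What gets left behind is variation among unmatched alleles, along with genes that 23F lacks. That tends to reduce discrimination among other serotypes. At the ranking step, many correlated genes can predict lineage, so a low rank need not mean that a gene carries no lineage information.

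Given good out-of-bag accuracy, I would accept the result: capsular loci predict serotype far more distinctively than lineage, as expected when recombination moves capsules between genetic backgrounds. The zeros may well contribute, but as legitimate signal. I would describe them as "absent, disrupted or divergent relative to 23F" and avoid reading them as proven gene loss.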